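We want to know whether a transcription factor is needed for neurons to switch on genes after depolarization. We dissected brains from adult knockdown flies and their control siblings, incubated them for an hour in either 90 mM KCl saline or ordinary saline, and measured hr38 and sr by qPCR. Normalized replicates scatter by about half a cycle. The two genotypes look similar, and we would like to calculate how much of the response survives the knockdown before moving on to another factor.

These brains spent only an hour in KCl. That interval suits optogenetic or thermogenetic firing, but KCl induces these genes more slowly, for unknown reasons.

To see the consequence, start with amplification. Product doubles each cycle, so N starting copies reach a threshold T when N × 2^Ct = T. An F-fold induction therefore lowers normalized Ct by log2(F).

After an hour in KCl, expect F near 2.5 for hr38 and 1.5 for sr, or roughly 1.3 and 0.6 cycles. If the knockdown retains a fraction r of the increase, its induction is 1 + r(F − 1), giving:

Genotype gap = log2(F) − log2[1 + r(F − 1)].

Losing half the hr38 response thus produces a gap of about half a cycle, no larger than your scatter. The gap widens as F grows.

Repeat with 90 minutes of continuous KCl and immediate lysis, including time-matched saline and freshly dissected brains for each genotype. The peak may come later, so add 120 minutes if possible. Once control siblings show clear hr38 induction, estimate r = (F_knockdown − 1)/(F_control − 1).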